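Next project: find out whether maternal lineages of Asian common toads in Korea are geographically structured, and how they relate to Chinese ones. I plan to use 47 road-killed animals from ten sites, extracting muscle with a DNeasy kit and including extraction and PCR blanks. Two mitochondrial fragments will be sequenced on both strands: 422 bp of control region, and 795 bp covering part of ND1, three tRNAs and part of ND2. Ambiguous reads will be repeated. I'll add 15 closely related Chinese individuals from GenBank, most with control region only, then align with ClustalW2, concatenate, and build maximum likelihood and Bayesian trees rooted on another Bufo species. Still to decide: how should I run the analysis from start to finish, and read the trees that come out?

Joining the fragments could mislead if they had different histories, but both sit on one maternally inherited, essentially non-recombining molecule. Strong conflict would suggest a sample swap or nuclear copy, so compare separate trees and check ND1 and ND2 for stop codons.

Information is more likely to run out than sites are to saturate. At roughly 1–2% divergence, the control region gives 4–8 differences, while the slower fragment at 0.5–1% gives about as many. That can separate major lineages but rarely neighbouring sites. Most Chinese samples also lack 795 of 1,217 positions, about 65%, so their placement rests on the control region.

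Go ahead with concatenation. Check chromatograms and alignments, code absent sequence as missing, and select models for control region, coding and tRNA partitions. Run 1,000 bootstraps and two Bayesian analyses, confirming convergence, then repeat with control region alone and without the outgroup. Trust clades with about 70% bootstrap and 0.95 posterior support. Add a haplotype network, AMOVA and an isolation-by-distance test. Regionally confined clades or significant ΦST indicate maternal structure, whereas unresolved branches are inconclusive. An exclusively Korean clade shows distinctness from the Chinese animals sampled, while intermingling suggests shared ancestry or past exchange.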